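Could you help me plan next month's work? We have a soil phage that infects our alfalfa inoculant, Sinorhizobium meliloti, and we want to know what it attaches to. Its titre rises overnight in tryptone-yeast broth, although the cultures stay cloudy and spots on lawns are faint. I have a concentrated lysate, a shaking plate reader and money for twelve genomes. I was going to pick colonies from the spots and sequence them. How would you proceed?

First find a medium in which the phage clears the parent, and keep it for every step. Cells displaying little receptor can survive without any mutation and swamp the real mutants, so your colonies may well be ordinary parent cells.

1. Compare your broth with a defined minimal medium containing calcium, iron and the required vitamins. Start at 10⁵ CFU/mL, with and without one phage per cell, at your usual temperature. Follow optical density until the controls level off. Prepare cells at the growth phase you will later infect, since receptor display can change with it.
2. Divide each infected curve's area by its control's. Choose a medium with a low ratio and visible clearing, and use it for precultures, selection, purification and retesting. If neither clears, try other conditions before altering the host genetically, which can change the mutants you recover.
3. Grow cells to OD600 0.5, dilute, and fill 90 wells with 10⁴–10⁵ cells and 10⁸ PFU each, in 200 µL total. Seal and shake for 36–48 hours, or longer if phage-free controls need it.
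4. Count the clear wells, K. With N cells per well, mutant frequency is −ln(K/90)/N. Adjust N until K is 20–80. If every well grows, retest survivors. Resistant ones suggest too many cells, while sensitive ones suggest unsuitable conditions.
5. Streak survivors from independent cultures three times, confirm resistance, and sequence them alongside the parent.
6. Measure free phage after ten minutes of adsorption at 0.01 phage per cell. The parent should remove much of it, whereas receptor mutants should leave nearly all. Restoring the intact gene should restore both adsorption and plaquing.

The evidence comes from a narrow set of Pseudomonas phages, and results differ between labs. Minimal medium is not always better, so let your own curves decide.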